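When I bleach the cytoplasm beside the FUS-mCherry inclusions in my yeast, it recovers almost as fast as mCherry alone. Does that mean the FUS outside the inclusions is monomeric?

No, it shows that most of the fluorescence there is mobile, but small oligomers or cleaved mCherry would look much the same. Diffusion scales roughly with the inverse cube root of mass, so a compact octamer moves only about half as fast as a monomer. In yeast, free mCherry recovers within a fraction of a second, so your bleach duration and frame rate may hide such differences.

Some mCherry fusions release fluorescent fragments in yeast, though yours may not. To check, run unboiled native lysate on SDS-PAGE and scan for fluorescent bands below the intact fusion.

To measure oligomer size, I would use fluorescence correlation spectroscopy or number and brightness analysis, comparing brightness per particle with mCherry alone. Choose dim cells, avoid the inclusions, and include a tandem mCherry dimer, since dark mCherry molecules make dimers appear less than twice as bright.

Failing that, run cleared native lysate on a sucrose gradient with and without RNase, remembering that weak assemblies may dissociate on dilution.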